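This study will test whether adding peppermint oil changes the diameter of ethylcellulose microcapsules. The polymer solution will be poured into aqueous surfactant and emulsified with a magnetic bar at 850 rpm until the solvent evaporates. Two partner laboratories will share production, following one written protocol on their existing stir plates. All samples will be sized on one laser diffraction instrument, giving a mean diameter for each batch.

Each laboratory will make three independent batches of both formulations on one designated stirrer. Dividing formulations between sites would be unsafe, because stirrer models at equal rpm can produce diameters roughly a third apart. That magnitude is weakly established, so we will estimate ours by fitting log(batch mean diameter) = formulation + stirrer + interaction, where the stirrer term also absorbs other site differences. We will check the oil effect within each stirrer and report differing effects separately. Identical settings, consistent replicates and speed-scaling arguments will not justify dropping the term, since none demonstrates equal agitation.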